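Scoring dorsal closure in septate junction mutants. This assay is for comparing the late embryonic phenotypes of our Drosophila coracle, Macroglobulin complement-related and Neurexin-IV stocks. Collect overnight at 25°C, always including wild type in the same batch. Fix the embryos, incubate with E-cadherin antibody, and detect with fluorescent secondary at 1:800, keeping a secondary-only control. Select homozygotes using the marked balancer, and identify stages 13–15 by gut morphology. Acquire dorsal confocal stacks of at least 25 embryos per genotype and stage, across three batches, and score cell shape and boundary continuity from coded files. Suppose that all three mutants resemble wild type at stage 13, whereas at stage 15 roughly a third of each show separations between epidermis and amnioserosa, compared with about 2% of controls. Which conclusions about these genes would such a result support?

My first question is whether the separations existed in the living embryos, since the amnioserosa is thin and devitellinisation involves some rough handling. However, the tissue is crosslinked before that step, and wild type processed in the same batches shows only about 2% separations. For handling to explain a third of the mutants, it would have to tear them more than fifteen times as often, in all three stocks, while sparing them at stage 13. That would itself require a stage-specific weakness at the mutant tissue boundary. Processing might enlarge some gaps, but I think it is unlikely to have created the difference between genotypes. Live imaging would matter only if I wanted the exact timing or frequency of rupture in vivo.

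I also wonder whether the mutants are merely delayed, so that I am comparing different points in closure. Staging by gut morphology gives me a clock largely independent of the dorsal epidermis, and a delay would leave a larger opening with its edges still attached, which would not be scored as a separation. An unrelated mutation could explain one stock, but it is a poor explanation for the same defect in mutants of three different septate junction genes.

I would therefore conclude that coracle, Macroglobulin complement-related and Neurexin-IV are each needed for reliable maintenance of the epidermis–amnioserosa attachment during late dorsal closure, with an incompletely penetrant phenotype. The shared defect supports a common role for septate junction components in tissue integrity during morphogenesis. The normal appearance at stage 13 suggests that closure begins properly, although maternal product or residual allele function could mask an earlier requirement. I would not infer that loss of the paracellular barrier causes the separations, that these proteins directly form the attachment, or that the result establishes in which tissue they act.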